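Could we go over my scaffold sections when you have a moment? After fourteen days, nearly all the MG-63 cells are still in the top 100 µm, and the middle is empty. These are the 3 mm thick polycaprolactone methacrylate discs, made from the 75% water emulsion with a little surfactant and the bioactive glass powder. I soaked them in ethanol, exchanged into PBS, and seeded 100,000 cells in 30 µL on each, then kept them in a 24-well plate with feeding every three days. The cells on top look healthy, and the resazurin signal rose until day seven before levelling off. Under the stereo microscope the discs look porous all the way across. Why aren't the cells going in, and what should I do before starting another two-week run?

My best bet is that the pores are poorly connected. Glass particles can stabilize the droplets and, with little surfactant, leave sealed walls that a stereo microscope won't reveal. A moulded skin or trapped air is next likeliest.

Check the surface and a fractured section by SEM, looking for plentiful windows above roughly 20 µm. Also drip dye through a prewetted disc and halve it, although dye passes gaps that cells can't.

If windows are scarce, try 80 to 85% water with less glass or more surfactant, alongside a glass-free control. Adding the surfactant, diluted in monomer, just before the last third of the water may also help it reach fresh interface. This varies between systems, so compare with your usual order by SEM. If the windows are small, stir more gently or add leachable beads. If the interior is open, trim the faces, wet under vacuum and seed with gentle suction.

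Section a seeded disc on day two before committing another fortnight.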